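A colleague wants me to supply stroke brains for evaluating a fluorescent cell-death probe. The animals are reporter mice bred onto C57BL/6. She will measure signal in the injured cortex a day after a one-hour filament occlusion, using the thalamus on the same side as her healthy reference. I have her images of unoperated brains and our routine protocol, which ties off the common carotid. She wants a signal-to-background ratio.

Her reference tissue might be dying. Mice of this background often lack basilar input to the posterior cerebral artery, so tying the carotid can infarct the thalamus and hippocampus, about doubling the damage. I'll preserve common carotid flow instead. To keep ischemia deep, I'll tie off the pterygopalatine artery until reperfusion, and I'll pick a 1.5 mm coating that stays clear of the posterior artery. Reports on this approach conflict, so I'll check thalamic sections from this line with an independent stain before she calculates any ratios.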